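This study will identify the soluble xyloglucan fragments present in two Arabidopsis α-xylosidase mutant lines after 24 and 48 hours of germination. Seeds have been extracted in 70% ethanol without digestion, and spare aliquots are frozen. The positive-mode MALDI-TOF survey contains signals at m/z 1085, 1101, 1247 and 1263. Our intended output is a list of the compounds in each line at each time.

We will assign 1101 and 1263 only after high-resolution negative-mode LC-MS/MS. Calling them potassium adducts could conceal substantial oxidation in these seeds, because routine MALDI-TOF cannot resolve them from oxidized sodium adducts.

Deprotonated ions avoid the metal ambiguity but keep oxygen's 15.995 Da shift. We will therefore search for 1061.341 with 1077.336, and 1223.394 with 1239.389, then fragment each heavier ion. A cross-ring loss of 136 Da in place of 120 Da will identify oxidation of the reducing-end residue. Each form will be listed separately, and assignments lacking usable fragments will remain tentative.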